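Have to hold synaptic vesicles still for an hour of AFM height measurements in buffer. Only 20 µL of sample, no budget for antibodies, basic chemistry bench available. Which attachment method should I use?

I'd use poly-L-lysine on freshly cleaved mica. Synaptic vesicles are negatively charged, so it should hold them for an hour, and it needs very little sample.

Cover the mica with 0.01% poly-L-lysine for 10 minutes, rinse thoroughly with water and dry with nitrogen. Image one disc in buffer alone, because polymer clumps can resemble vesicles. Dilute 2 µL of sample to 20 µL in filtered HEPES saline matched to its osmolarity, and let it adsorb for 20 to 30 minutes in a humid box. Rinse by gentle buffer exchange, always keeping the surface wet. This leaves most of your stock for adjusting coverage.

Use a soft cantilever, around 0.1 N/m, in tapping or force-based mode near 100 pN, and cover the cell against evaporation. The vesicles are about 40 nm across, but adhesion and tip force will lower their height. Rescan your first field at the end to check that they have stayed stable.

If they flatten badly, use 0.001% polylysine, or try bare mica with 5 to 10 mM magnesium chloride for a weaker hold. If they move, treat polylysine-coated mica with 0.2% glutaraldehyde for 30 minutes (or aminosilanized mica with 0.5% for 15 minutes), rinse well, and add vesicles in buffer free of Tris and glycine. That anchors their proteins covalently, though it may alter their stiffness, so use one method for all comparisons. I'd try this before EDC/NHS coupling to a carboxyl/methyl monolayer on gold, which sounds gentler but can capture fewer vesicles and pull them flatter.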